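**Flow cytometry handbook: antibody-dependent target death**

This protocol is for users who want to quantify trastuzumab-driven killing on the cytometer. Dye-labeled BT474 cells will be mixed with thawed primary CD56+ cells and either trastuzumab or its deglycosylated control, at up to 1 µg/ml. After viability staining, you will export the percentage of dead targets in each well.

1. **Subtract target death in wells containing effectors but no antibody.** Deglycosylated trastuzumab can trigger high-dose killing, so subtracting its signal can understate the intact antibody's effect.
2. **Titrate both antibodies in about three donors, including wells without effectors.** Such killing is known for one preparation with these cell types, so check for it with your lot on the cytometer.
3. **Restrict the control's range.** An active dose cannot serve as a negative. Use only doses where the lot matches no-antibody wells in every donor while intact trastuzumab kills.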